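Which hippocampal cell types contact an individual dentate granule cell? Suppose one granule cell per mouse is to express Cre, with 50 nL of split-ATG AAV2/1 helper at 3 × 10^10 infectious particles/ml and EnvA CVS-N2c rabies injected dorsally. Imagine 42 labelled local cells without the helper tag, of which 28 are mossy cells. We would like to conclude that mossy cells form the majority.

Each local count is the sum of true inputs and cells labelled independently of Cre. The second term reaches about 20 here, and staining cannot separate it, because neither group shows clear tag.

Estimate its ceiling as the highest count among a few no-Cre mice given the same virus lots, doses and survival time. Since all those cells might be mossy cells, remove them from numerator and denominator alike. A ceiling of 19 would give (28 − 19)/(42 − 19), or 39%. That is no proven connection share, but the majority fails the test, so leave it unclaimed.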